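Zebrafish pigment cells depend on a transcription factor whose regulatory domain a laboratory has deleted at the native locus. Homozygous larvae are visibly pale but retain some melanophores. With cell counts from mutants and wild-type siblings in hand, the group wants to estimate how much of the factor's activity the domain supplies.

These counts alone could undervalue the domain. Roughly, output follows abundance multiplied by activity per molecule. If deletion relieves self-repression, abundance may double or triple, masking part of the lost activity even in pale larvae. Isolating activity therefore requires normal abundance, which one mutant copy may approach.

Accordingly, cross deletion carriers with null carriers immediately. Measure a retained epitope in stage-matched cells and compute R = (mutant − null)/(wild type − null). Compare wild type with homozygous or deletion-over-null fish, whichever has R nearer one. This reasoning rests on one mouse factor, so let your staining decide.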